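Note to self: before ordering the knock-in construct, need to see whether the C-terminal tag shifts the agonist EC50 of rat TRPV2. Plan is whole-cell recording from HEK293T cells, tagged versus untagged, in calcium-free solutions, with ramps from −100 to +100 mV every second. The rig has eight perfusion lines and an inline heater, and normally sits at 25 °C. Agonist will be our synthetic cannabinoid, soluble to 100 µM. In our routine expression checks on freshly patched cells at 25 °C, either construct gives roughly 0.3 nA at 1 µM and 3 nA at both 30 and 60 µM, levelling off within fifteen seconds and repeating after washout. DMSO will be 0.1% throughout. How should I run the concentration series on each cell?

My checks put 1 µM at about a tenth of maximum and both 30 and 60 µM on the plateau, so the EC50 is probably a few micromolar. Eight lines give me vehicle and seven concentrations, enough to cover the foot, slope and top.

The compound first has to stay in solution, and 60 µM is below its solubility limit, with DMSO constant throughout. It then passes through tubing, where a cannabinoid could adsorb and reduce the lowest doses. Prompt, repeatable plateaus argue against a slowly filling sink, and any steady loss should affect both constructs alike.

At the cell, it can partition into the membrane and linger, making later doses look stronger. TRPV2 can also sensitise with stimulation. But responses in fresh cells level off within fifteen seconds and repeat after washout, so neither gives me a good reason to abandon cumulative dosing. Calcium-free solutions should limit desensitisation, and using the heater would only introduce another influence on gating.

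The resulting current passes through the pipette, where 3 nA across 5 megaohms would cost 15 mV. That could flatten the top of the curve, although similar amplitudes make it unlikely to create a difference between constructs. Normalising within each cell should then absorb variation in expression.

I will stay at 25 °C and run one ascending cumulative series per cell, with vehicle followed by 0.3, 1, 2, 4, 10, 30 and 60 µM, holding each for about twenty to thirty seconds until level, then washing out. I will average the last few ramps at one fixed voltage, fit each cell separately and compare log EC50s between constructs. My two precautions are to compensate series resistance and to interleave tagged and untagged cells on the same days. I am reasonably confident that this will expose any shift large enough to change my mind about the knock-in.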